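Why would equally repeatable evolution look less repeatable in one treatment? I have been reading about Jaccard similarity, which divides the mutated genes two populations share by all their mutated genes. Fleeting mutations private to one population swell only the denominator, so the treatment with more of them scores lower. More generally, anything extra that feeds a score can pass for the property being scored.

Now for my own job.

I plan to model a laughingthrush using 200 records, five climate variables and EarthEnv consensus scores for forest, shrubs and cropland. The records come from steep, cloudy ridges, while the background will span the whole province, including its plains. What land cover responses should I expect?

My predictors also have an extra ingredient, agreement among the merged maps, and groups differing in such an ingredient separate even when otherwise alike. Disagreement corresponds to the fleeting mutations, a class score to the similarity, and ridges versus plains to the treatments. Maps are often poorer in cloudy mountains, so I suspect all three curves will fall, making even a forest bird appear to dislike forest.

Unlike fleeting mutations, doubtful pixels cannot sensibly be filtered out, since they may hold most of my records.

Consensus scores are not percentage cover, and declines across nearly every class may be tracking uncertainty. I will take each pixel's highest class value, including unmodelled land classes but excluding open water, and map it beside suitability. If it runs lower at suitable sites than across the background, I will claim neither avoidance nor edge habitat without finer, independent imagery.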